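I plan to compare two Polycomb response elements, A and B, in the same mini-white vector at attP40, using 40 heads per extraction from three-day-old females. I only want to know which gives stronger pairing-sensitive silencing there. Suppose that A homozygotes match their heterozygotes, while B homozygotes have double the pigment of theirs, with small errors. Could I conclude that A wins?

**Best answer**

Ratios like these are often judged against an assumed baseline, and a wrong baseline distorts any estimate that depends on it. Mini-white alone can rise far more than twofold in homozygotes at some sites, so B's doubling could conceal silencing.

For that to spoil a ranking, though, the baseline would have to differ between your lines, and they share a vector and a site. Each silencing score is the line's heterozygote/homozygote ratio divided by the empty reporter's, so that common divisor cancels.

Go ahead and compare the ratios directly. A gives 1 and B gives 0.5, so A's score is twice B's at attP40, whatever the empty reporter does.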